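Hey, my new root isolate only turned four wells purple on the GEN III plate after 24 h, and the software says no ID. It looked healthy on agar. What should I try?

I'd repeat it with a longer, cooler incubation, since root isolates are often too slow for a 24 h read or dislike the standard 33°C. Meanwhile, keep this plate in a humid bag at 26 to 28°C and reread it at 48 and 72 h.

Look at the controls first. A1 should be clear and A10 purple. If A10 is purple, the cells are active and probably need more time or a heavier inoculum. If it is pale, suspect temperature, old or sparse cells, or sensitivity to the fluid. Wells in columns 10 to 12 test chemical tolerance, so purple there doesn't indicate carbon use.

For the repeat, check purity and do a Gram stain, then use freshly grown cells, ideally from BUG agar, or R2A if they grow poorly on that. Make an even suspension in IF-A at 90 to 98% transmittance and promptly dispense 100 µL per well. If it is still weak, try IF-C with the heavier protocol C2 inoculum, about 65% transmittance. Slimy colonies can give a misleading turbidity with few cells, so pick young growth and let clumps settle.

I'd also send off a 16S PCR product now. Many root bacteria aren't in the database, so even a good plate may give no ID, while sequencing will usually get you the genus.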